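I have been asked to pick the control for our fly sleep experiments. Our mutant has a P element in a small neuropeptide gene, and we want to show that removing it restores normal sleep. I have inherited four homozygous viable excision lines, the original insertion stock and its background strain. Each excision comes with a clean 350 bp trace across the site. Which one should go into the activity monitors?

I should sequence the entire gene and its surroundings against the original insertion chromosome before accepting any line as precise. Those traces vouch for only 350 bases. A line can lose the element cleanly yet have a few bases added or missing 1–2 kb away. If that damaged the gene, my control might still sleep badly, and I would wrongly blame an unrelated mutation for the phenotype.

I need homozygous DNA and overlapping primer pairs reaching at least 2 kb each way, farther where the promoter or transcript requires it. That is probably about 5 kb. Checking band sizes would not reveal a tiny indel, so every product goes for sequencing. The insertion stock and background strain go on the same plate, because otherwise I could not distinguish old polymorphisms from new damage. Anything unique to one line gets a second, independent PCR.

I will choose a line that matches the parent throughout, apart from the restored insertion site. Distant changes have rarely been documented, and neither their frequency nor their reach is known, so I will record exactly which interval I verified.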